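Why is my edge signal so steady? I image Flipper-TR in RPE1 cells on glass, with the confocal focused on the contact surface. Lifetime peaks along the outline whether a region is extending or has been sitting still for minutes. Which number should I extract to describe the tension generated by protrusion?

Glass-adhered membrane has a lifetime about 0.25 ns shorter than free membrane. Since the outline includes free membrane curving up through your slice, it shows a 1–2 µm peak even without actin dynamics. Peak height therefore overstates protrusive tension.

Extract the slope farther in. Plot lifetime against distance over at least 10 µm, and subtract the profile of shape-matched cells arrested with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. Lacking those, fit only beyond 2 µm. Protrusion gives a long, roughly linear decay that arrest removes.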